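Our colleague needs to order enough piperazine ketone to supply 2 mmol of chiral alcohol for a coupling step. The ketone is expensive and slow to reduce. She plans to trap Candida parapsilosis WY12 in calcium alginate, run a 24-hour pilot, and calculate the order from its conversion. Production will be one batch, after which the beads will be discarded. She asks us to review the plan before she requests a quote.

Calcium alginate is the customary support, but it leaves more of a slow piperazine ketone unreacted, which would inflate her order. Fresh WY12 beads gelled with zinc add roughly 10–30 percentage points of conversion in a day. They wear out sooner, but she needs them only once.

That gain is established for a narrow set of these ketones, so her pilot should supply the actual figure. She should divide one cell and alginate slurry between her calcium bath and chilled 2% w/v zinc chloride, cure for 12 hours, and wash three times in 50 mM Tris, pH 7.5. Both sets should run in triplicate at matched cell mass and pH, with conversion read at 2, 4, 8 and 24 hours and enantiomeric excess at the end.

The ketone required is 2 mmol divided by the product of fractional conversion and fractional workup recovery. If zinc wins by more than the replicate spread with equal selectivity, she should order and produce on that basis, collecting the zinc waste. Otherwise, she should order on the calcium figure.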